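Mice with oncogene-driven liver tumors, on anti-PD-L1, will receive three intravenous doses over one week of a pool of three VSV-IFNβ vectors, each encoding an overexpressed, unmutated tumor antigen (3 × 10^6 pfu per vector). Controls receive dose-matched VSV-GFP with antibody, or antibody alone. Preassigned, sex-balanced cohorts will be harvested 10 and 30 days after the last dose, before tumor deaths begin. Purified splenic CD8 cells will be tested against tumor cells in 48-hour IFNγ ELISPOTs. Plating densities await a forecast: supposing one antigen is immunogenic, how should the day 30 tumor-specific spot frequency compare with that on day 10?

The familiar expectation after a viral vector is a CD8 peak at about one week, followed by loss of roughly nine tenths of the effectors. That pattern describes foreign antigens that disappear with the infection. It should hold for VSV proteins, but the encoded antigen remains overexpressed in liver tumors at both harvests. Cells primed by the vector can therefore keep meeting it, with PD-L1 blockade favoring continued division.

Timing also argues against a steep fall. Day 10 is about 17 days after the first dose, and neutralizing antibody will probably blunt the later injections, so part of any contraction will already be over. Moreover, the clones that survive tolerance to an unmutated protein tend to be rare and of low avidity, making a large initial burst unlikely. Meanwhile, spots are counted per purified CD8 cell. Antiviral effectors should still dilute that population on day 10, and their subsequent loss would raise the tumor-reactive fraction even if its absolute size stayed constant.

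Exhaustion, deletion and retention in the liver pull the other way, and are the main risk to the forecast. However, blockade should delay dysfunction, both harvests precede terminal disease, and 48 hours of culture gives less immediately active cells time to respond. Whole tumor targets also register responses that spread to other antigens as tumor cells die, and those develop late. The VSV-GFP and antibody-only groups will show how much reactivity arises without encoded antigen.

The day 30 frequency is therefore forecast to match or modestly exceed that on day 10, most plausibly at one to two times the earlier value. Confidence is reasonable that there will be no tenfold collapse, and lower that there will be a true rise. Both harvests will use the same plating densities, with one additional fourfold dilution to keep a stronger response countable. Loading extra cells on day 30 to offset an assumed contraction would risk merged spots.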